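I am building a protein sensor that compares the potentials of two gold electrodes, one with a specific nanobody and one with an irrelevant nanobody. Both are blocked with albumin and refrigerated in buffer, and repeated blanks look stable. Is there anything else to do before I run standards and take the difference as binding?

Yes, test the control with your standards and analyte-free matrix. Despite blocking, proteins that wash away can shift its potential, and subtraction makes that look like added or lost binding. Blanks cannot expose this.

If it moves beyond blank variability, store fresh sensing and control electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse and take new baselines. Evidence is limited, so verify separately that the control stays flat and the sensor still responds. Choose another dilute protein blocker for lysozyme or egg assays, or if lysozyme interferes.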